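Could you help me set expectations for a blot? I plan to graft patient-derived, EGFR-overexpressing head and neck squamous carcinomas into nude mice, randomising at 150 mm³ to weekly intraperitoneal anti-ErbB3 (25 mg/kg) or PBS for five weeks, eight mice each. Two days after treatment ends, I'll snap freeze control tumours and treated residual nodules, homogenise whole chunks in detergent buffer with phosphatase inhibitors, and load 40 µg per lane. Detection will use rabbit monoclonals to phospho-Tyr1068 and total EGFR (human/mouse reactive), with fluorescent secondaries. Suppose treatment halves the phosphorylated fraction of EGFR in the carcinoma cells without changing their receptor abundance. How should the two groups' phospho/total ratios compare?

The treated group's phospho/total ratio should be about half the control value.

Your antibodies will also detect EGFR from mouse stroma, and residual nodules may contain proportionally more stroma. To distort the ratio, though, that stroma would have to supply a substantial share of the EGFR signal. Overexpressing carcinoma cells carry very roughly ten to a hundred times more receptor than fibroblasts, and most blood cells carry little or none, so the human protein should dominate even in a fairly fibrous nodule. Extra stroma would mainly weaken both bands per 40 µg, and that dilution cancels when you divide phospho by total.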